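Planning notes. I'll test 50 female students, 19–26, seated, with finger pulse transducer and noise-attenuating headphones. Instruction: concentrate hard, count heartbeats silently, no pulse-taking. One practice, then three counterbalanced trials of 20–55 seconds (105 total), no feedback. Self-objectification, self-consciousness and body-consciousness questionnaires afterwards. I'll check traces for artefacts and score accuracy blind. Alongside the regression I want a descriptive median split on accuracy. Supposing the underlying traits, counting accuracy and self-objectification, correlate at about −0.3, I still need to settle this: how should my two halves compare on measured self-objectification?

If accuracy is roughly normal, my two halves will average about 0.8 standard deviations either side of the mean. A correlation of −0.3 then separates them by about 0.48 standard deviations of self-objectification. That assumes perfect measurement, though. With reliabilities of roughly 0.7 to 0.8, I'd observe a correlation nearer −0.23.

Could arousal distort this? A nervous student might feel stronger heartbeats and also answer more self-consciously. To cancel the association, arousal would need to correlate at around 0.5 with both measures, which seems unlikely with quiet, seated testing and questions about enduring attitudes. I also wonder whether counting first colours the answers, but everyone does the same brief task and nobody learns her score, so any shift should be mostly shared between the halves.

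I should therefore expect my more accurate half to score lower on self-objectification, by roughly 0.35 to 0.4 standard deviations, with plenty of overlap. With 25 per half, the standard error is about 0.28, so I'd see that direction about nine times in ten, but usually without a significant difference. I'll keep the split descriptive and rest the inference on the regression.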